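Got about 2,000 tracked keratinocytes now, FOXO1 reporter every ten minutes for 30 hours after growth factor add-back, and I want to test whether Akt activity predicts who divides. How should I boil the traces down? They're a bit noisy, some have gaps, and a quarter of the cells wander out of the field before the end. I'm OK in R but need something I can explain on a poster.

Use one number per cell: mean cytoplasmic/nuclear ratio in an early window before divisions begin, say hours 2 to 8. Averaging handles noise and gaps, and stops mitosis itself from contaminating the predictor. Skip the first hour after add-back, when export may partly reflect other kinases (an Akt inhibitor control would tell you). If traces bunch at a ceiling, shift the window later.

1. Fix the window beforehand, keeping cells with at least 70% of its frames that are still tracked and undivided at its end.
2. Record time from then to division, censoring cells when they leave or the movie ends.
3. Plot cumulative division (Kaplan-Meier) for low, middle and high activity thirds. That's your poster figure.
4. Using the survival package, fit coxph(Surv(time, divided) ~ scale(activity) + strata(experiment) + cluster(well)) and report the hazard ratio per standard deviation.

Check whether leavers differ in early activity, since selective loss could bias the result.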